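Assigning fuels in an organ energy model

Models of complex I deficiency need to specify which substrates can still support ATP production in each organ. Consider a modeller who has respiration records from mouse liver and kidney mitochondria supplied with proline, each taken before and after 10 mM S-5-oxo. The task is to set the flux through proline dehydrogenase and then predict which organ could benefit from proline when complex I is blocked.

Equating enzyme flux with the rate lost after S-5-oxo would give kidney a value near zero and build a false prediction into the model. At this concentration the compound lowers proline respiration in liver but essentially spares it in kidney, although both contain active enzyme.

Obtain new records using tetrahydro-2-furoic acid (THFA), to which both tissues respond. Supply only 5 mM proline and 2 mM ADP, and measure the decline at 2, 5 and 10 mM THFA. Retain the reaction wherever inhibition increases with dose, regardless of S-5-oxo resistance. Since competitive inhibition may be incomplete, treat the decline as a lower bound on enzyme-dependent respiration.

Next, test the prediction while monitoring membrane potential. Add ADP, rotenone and proline, followed by oligomycin. Hyperpolarization shows that ATP synthase had been making ATP, whereas depolarization shows that it had been consuming it. Accept a benefit from proline if THFA eliminates it and added glutamate cannot imitate it.

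These inhibitor properties derive from a single laboratory. Repeat the validation before extending the model to intact cells or another species.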